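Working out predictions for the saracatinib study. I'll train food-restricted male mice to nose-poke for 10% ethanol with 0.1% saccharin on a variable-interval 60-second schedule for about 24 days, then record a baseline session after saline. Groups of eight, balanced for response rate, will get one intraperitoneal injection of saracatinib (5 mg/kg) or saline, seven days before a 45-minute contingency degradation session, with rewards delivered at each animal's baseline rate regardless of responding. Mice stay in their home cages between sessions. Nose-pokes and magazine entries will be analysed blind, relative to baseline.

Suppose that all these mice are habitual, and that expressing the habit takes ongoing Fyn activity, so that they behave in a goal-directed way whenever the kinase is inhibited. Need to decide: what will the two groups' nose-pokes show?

Follow the drug through one mouse. Saracatinib reaches the brain and inhibits Fyn in the hours after injection, while the animal sits in its home cage with no port to poke and no contingency to learn about. The inhibitor is reversible and its half-life in mice is on the scale of hours. Even allowing a rough brain half-life of 16 hours, seven days is more than ten half-lives, leaving under 0.1%. Meaningful inhibition at testing would require a half-life of several days.

Could that brief inhibition leave a lasting change? Your premise is that Fyn is needed to express the habit, so inhibiting it suspends the habit without erasing it. With no sessions under the drug, there is also no opportunity for relearning. By test day, Fyn is active and the mouse is habitual again.

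Free rewards could reduce poking through satiety or intoxication, but delivery is matched to each animal's baseline, so this should be small and similar in both groups.

Both groups should therefore keep poking at about their baseline rates, with no saracatinib effect and no expected difference in magazine entries. That null would say nothing against a role for Fyn. To test your idea, inject roughly two hours before degradation, which allows brain entry with little loss of exposure, and time the baseline saline to match. Then your premise predicts a drop in the saracatinib group while controls persist. A drugged session with the contingency intact would check for general suppression of responding.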